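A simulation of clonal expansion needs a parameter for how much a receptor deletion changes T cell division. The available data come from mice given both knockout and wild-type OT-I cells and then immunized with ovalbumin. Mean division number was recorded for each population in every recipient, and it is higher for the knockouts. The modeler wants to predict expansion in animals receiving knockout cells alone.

Let b be the mean division number in an all-wild-type mix. With shared resources, knockouts average b + k and their partners average b + n. The observed gap is k − n, so using it as k assumes unaffected partners. Subtracting a control gap leaves n in place.

Run matched wild-type:wild-type transfers concurrently. Estimate k as knockouts minus their control counterparts, and n as partners minus control partners. If n dominates, the simulation would mistake suppression for faster growth. Even k was measured under competition, so check the prediction with unmixed transfers.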